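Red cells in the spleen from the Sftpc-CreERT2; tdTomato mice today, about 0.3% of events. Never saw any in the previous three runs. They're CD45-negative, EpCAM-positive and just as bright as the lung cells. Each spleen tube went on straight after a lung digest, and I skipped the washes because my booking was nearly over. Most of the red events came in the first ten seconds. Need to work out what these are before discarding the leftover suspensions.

These are almost certainly lung cells carried over in the sample line. They're EpCAM-positive, CD45-negative and as bright as my labeled type 2 cells, and they arrived mostly in the first ten seconds after an unwashed lung sample. Three clean runs also argue against real splenic labeling.

I'll plot tdTomato against time in today's files first. Carryover should fall away while the overall spleen event rate stays steady, and the red events should overlay the lung cells on scatter.

To settle it, I'll keep the leftovers dark and on ice and ask for fifteen minutes on the cytometer today:

- I'll run cleaning solution and then water for about three to five minutes each, and confirm that a fresh buffer tube has no red events.
- Next I'll filter and run the spleens before any lung, collecting at least 100,000 live cells each. At 0.3%, that would give about 300 red events, so their disappearance would be clear.
- If there's time, I'll run lung followed by buffer without washing, which should reproduce the early burst.

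If I can't get on, I can look at some spleen suspension under the fluorescence microscope, where three bright cells per thousand should be easy to find. I can also fix an aliquot in 2% paraformaldehyde for 15 minutes, wash it and run it tomorrow.

If red cells persist evenly through a clean run, lung cells probably got into the tubes, either from the probe today or through shared tools, tips or strainers. The leftovers can't exclude that, so I'd need a separately handled spleen from the next mouse, with sections, before believing it's ectopic recombination.

Assuming the rerun is clean, I'll use those files, mark the originals as affected by carryover and discard the suspensions. Next time I'll dissect and run spleens before lungs, and book an extra ten minutes for washes.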